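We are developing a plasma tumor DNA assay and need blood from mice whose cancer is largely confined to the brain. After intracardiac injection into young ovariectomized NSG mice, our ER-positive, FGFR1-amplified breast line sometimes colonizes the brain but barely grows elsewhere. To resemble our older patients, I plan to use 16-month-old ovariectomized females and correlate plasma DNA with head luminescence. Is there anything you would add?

Expect tumors outside the brain in most or all of these mice. Aged hosts can support ER-positive metastases without estradiol even after ovariectomy, so much of your plasma tumor DNA could come from the body. Evidence covers few lines, so first pilot yours at 16 months. Track head and body separately against tumor-free background, examine organs ex vivo, and confirm brain lesions histologically. Set humane endpoints for systemic burden, and allow for losing about a third to age. Label a sample brain-only only after checking that animal's other organs.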